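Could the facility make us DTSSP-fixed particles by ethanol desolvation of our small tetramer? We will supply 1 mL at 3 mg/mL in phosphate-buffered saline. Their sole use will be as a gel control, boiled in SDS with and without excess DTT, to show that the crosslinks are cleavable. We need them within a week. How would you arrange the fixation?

Ethanol might unfold the protein, but that is harmless in a sample destined for boiling SDS. There is also the matter of fixing something as it assembles, which may join clusters that would have separated. With a small tetramer, DTSSP in the desolvation mixture raises particle diameter, probably by such bridging, so anyone needing the smallest particles should fix after collection and redispersion.

Your gel asks only whether reduction releases monomers. Large and small particles are held by the same cleavable bond, so enlargement cannot change that answer.

We will therefore use one pot. We will add fresh DTSSP to your protein, run in 4 mL of ethanol with stirring, allow an hour, quench with 30 mM Tris, and pellet the particles for you.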